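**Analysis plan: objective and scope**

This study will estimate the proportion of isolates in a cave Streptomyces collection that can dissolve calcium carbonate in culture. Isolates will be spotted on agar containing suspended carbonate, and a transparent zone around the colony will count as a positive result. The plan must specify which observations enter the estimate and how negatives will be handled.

**Primary outcome.** We will score halos after 4 weeks at 28°C on minimal agar with 2 g/l CaCO₃ and no added sugar. Although glucose promotes clearing by some cave Streptomyces on dilute nutrient agar, it inhibits many on minimal agar. Including it throughout could leave most dissolvers uncounted.

**Pilot.** About a dozen isolates will be spotted in duplicate on the primary medium with and without 5 g/l glucose, alongside uninoculated controls. Growth will be recorded independently of halos. An absence of clearing on both media will prompt a review of growth and the nitrogen source before negatives are assigned.

**Estimate.** We will divide the number of halo-forming isolates by the number that grew, give a 95% confidence interval, and list growth failures separately. The figure will describe visible clearing in culture.

**Decision rule.** If any pilot isolate clears only with glucose, the entire collection will receive both plates, and clearing on either will be a secondary outcome. If sugar-free plates show halos and glucose adds no dissolvers, we will proceed with sugar-free plates only.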